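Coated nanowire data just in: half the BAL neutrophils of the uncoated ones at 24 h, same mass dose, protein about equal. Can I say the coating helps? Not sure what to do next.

You can say the coating reduced BAL neutrophils at 24 h at equal mass, provided the difference holds up against the variation between animals. It's too early to call it safer. Check protein against vehicle controls: if both groups are raised, barrier injury persists despite the coating, and if neither is, protein tells you little.

Besides a real surface effect, I'd consider four explanations, in this order:

- You may have delivered fewer wires, because the coating adds mass. Measure its mass fraction by TGA or elemental analysis, then replot by core mass, wire number and surface area.
- Coating may have changed length or agglomeration. Compare both dosing suspensions by electron microscopy, and match their preparation if they differ.
- The uncoated batch may carry more endotoxin. Test both, with spike recovery controls because nanowires can interfere.
- Less likely, if the wires are long, congested tissue may be keeping cells from washing out. This is uncertain for nanowires, so check 24 h sections of unlavaged lung, and don't call the coated wires milder if their lesions are severe.

Start with the dose calculation, and confirm that absolute neutrophil counts fell, not just percentages. Run LDH on the remaining BAL too.

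Next I'd compare three doses matched by core mass at days 1, 7 and 28, with about six animals per group, vehicle and coating-only controls, histology and lung burden. If animals are limited, keep one dose at days 1 and 28. The late point matters because a coating that degrades may only delay the response.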